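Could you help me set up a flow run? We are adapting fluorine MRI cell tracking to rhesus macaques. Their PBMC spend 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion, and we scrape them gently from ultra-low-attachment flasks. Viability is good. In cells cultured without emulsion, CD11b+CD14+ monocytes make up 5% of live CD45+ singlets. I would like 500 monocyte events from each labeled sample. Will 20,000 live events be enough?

Probably not. In human PBMC, this labeling can leave the measured monocyte frequency at only 5–12% of the unlabeled value, despite low-attachment flasks, scraping and good viability. That estimate rests on little evidence and may not transfer to macaques, so pilot paired labeled and unlabeled cultures from several animals.

For the pilot, acquire target / (baseline × 0.05), which is 500 / (0.05 × 0.05), or 200,000 live events. Afterward, replace the planning factor with a value just below your lowest labeled-to-unlabeled ratio. Check recovery separately by comparing absolute monocyte yields.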